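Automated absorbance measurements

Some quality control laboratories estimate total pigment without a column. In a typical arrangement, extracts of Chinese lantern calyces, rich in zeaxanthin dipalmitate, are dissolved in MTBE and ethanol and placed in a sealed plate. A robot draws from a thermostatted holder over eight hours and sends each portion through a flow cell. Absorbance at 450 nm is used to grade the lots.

Maintain the plate holder at 20 °C, and suppress oxidation with 0.1–0.2% butylated hydroxytoluene. Cooling seems protective, but the flow cell measures the pigment that remains in solution. At 10 °C, several hours of waiting can cost half the diester signal despite the MTBE, most likely through crystal formation, and later wells are then undergraded.

Since the size of the effect depends on the extract, verify the arrangement by reading the strongest sample hourly throughout a shift. A fitted line gives the percentage change per hour as 100 × slope / intercept.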